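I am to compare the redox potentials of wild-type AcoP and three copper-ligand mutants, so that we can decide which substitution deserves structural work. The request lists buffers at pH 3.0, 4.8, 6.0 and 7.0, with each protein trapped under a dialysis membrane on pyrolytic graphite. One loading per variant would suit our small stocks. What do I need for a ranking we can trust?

Above all, I need buffers in which every variant gives a stable wave. Wild-type AcoP stays folded in solution down to pH 2.8, yet largely loses its graphite signal at 3.5 or below. Going back to 4.8 seems not to revive it, though that is only anecdotal. Starting at 3.0 could therefore spoil a whole series, and I might blame a mutation.

Each mutant needs its own usable range established. I'll get a steady wave at 4.8, visit a test buffer, return and rescan over time, leaving the most acidic buffer until last. A control film will get identical transfers, all at 4.8. If the two match afterward, I can reuse the loading. If the exposed film stays weaker, I'll try a fresh film per pH, descending in small steps.

Neutral buffer needs that check too. AcoP's wave is unstable at pH 7, and 200 mM NaCl stabilizes it, so I'll include that salt there for all variants and see whether the mutants benefit.

I'll rank midpoint potentials only where the stable ranges overlap, beginning at pH 4.8.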